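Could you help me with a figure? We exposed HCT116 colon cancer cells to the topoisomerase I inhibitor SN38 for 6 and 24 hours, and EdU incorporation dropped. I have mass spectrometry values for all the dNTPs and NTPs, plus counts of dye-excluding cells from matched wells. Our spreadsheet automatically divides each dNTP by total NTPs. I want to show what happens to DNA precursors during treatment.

Plot total NTPs per intact cell first. SN38 can double or triple major NTPs, making an unchanged dNTP look depleted in your spreadsheet. Keep those ratios only if NTPs per intact cell stay constant. Otherwise, divide each dNTP by the intact cell count and compare with vehicle. Avoid normalizing to biomass, since dead, emptied cells also mimic depletion.

SN38 stalls replication downstream of ribonucleotide reductase, so expect unused precursors to build up, perhaps mainly dATP and dTTP. Findings differ among labs, so check all four at both times.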